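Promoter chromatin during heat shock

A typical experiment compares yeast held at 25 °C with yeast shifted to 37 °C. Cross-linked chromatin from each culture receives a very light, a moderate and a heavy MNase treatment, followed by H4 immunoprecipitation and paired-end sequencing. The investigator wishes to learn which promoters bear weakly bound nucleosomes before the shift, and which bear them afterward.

Fragment length decides what this experiment reveals. A fragile nucleosome yields sub-nucleosomal DNA from the very lightest treatment onward. Its promoter consequently appears vacant both in mononucleosome maps and in unfiltered maps, which stable particles dominate.

For each temperature and dose, count fragments under 140 bp and calculate:

short-fragment CPM = 10⁶ × short fragments at the site / all short fragments in that digest.

Locate candidates in the lightest treatment, demanding at least five fragments. Accept sites that lie outside ordinary nucleosomes or exceed the separately normalized 140–200 bp signal fourfold or more. Fragility is confirmed by a steep decline with dose, measured as the GC-corrected slope of log2(CPM + pseudocount) against log2(concentration). Assign confirmed sites to genes starting within 200 bp downstream.

Comparing temperatures requires adequate depth in both. Multiply the number of light-digest short fragments by 170 and divide by the mappable genome size. The result should exceed 1.3, which means roughly 92,000 fragments for a 12 Mb genome. Calls drop off quickly near this level, so a site missing after heat shock has not necessarily been evicted.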